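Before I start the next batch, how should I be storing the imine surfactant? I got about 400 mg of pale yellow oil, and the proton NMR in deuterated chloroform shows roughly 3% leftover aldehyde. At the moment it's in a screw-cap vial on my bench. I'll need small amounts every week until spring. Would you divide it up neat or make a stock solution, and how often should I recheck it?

I'd divide it up neat and freeze it today. Moisture hydrolyses imines, and a stock solution adds the risk of wet solvent and evaporation. The 3% aldehyde is usually fine, provided you record it as your baseline.

- Put 10 to 15 mg into each of about 30 tared amber vials with PTFE-lined caps. If it's too viscous, dispense it in dry dichloromethane and remove the solvent thoroughly under vacuum.
- Flush with argon or nitrogen and store at −20 °C in a jar with desiccant.
- Warm each vial fully before opening, and make aqueous solutions just before use.

Recheck by NMR after a month, then every two to three months or if behaviour changes. Pass the deuterated chloroform through basic alumina first, since its trace acid can cause hydrolysis in the tube.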